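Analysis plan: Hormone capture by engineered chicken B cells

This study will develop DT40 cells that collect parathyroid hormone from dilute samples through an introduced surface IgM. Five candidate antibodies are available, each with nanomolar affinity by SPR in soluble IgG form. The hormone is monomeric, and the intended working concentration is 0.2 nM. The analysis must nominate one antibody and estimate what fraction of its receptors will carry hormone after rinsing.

The primary endpoint will be occupancy measured on DT40 cells expressing each candidate. We will not derive it from SPR, because soluble affinity can misrank surface receptors even for a monomer at matched expression.

All samples will share one narrow surface IgM gate, defined by Fab staining. Singly biotinylated hormone will be titrated from below 0.2 nM to saturation. The series will be repeated with unlabeled hormone, detected by a noncompeting antibody after rapid rinses of fixed duration. Occupancy will equal the signal at 0.2 nM divided by the saturated signal, each corrected using cells with a nonbinding receptor.

The secondary endpoint will be retention. After labeled hormone is chased with excess unlabeled hormone, we will fit signal = background + amplitude × exp(−koff × t) and report 0.693/koff.

The candidate with the highest occupancy will be nominated, with half-life as corroboration, whatever its SPR rank. Because evidence of disagreement between formats is sparse and comes from another system, we will report both rankings and assume no direction of change.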